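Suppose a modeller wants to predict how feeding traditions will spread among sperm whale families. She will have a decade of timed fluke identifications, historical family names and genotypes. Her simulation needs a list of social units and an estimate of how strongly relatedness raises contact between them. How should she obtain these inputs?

Two whales identified within two hours of each other in two years become linked. Days apart subtract nothing. Therefore occasional and constant companions can receive identical labels, hiding mergers or subdivisions, as is known in one Eastern Caribbean population.

Recovering the difference requires counting those days. Keeping historical names, compare same-day identification rates between and within the named groups annually. Lower rates between them could reflect separation or incomplete photography. Label lasting subsets and date steady mergers. Since one related, merging pair can dominate a weak kinship trend, re-estimate the trend without it and simulate both versions.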